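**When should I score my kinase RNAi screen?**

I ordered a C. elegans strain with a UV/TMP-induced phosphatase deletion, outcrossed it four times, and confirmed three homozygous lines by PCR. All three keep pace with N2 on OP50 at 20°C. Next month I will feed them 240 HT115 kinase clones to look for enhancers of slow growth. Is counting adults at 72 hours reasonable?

**Best answer:** You can't tell until you have timed them on the screening food. Mutagenized stocks can carry extra mutations that barely show on OP50. RB2355, for example, carries one in the copper importer *chca-1* that makes development take about twice as long on HT115, with no RNAi involved. Such a line would give you no adults. That is only one stock, so the frequency is unknown, but your PCR cannot exclude it, and linked mutations often survive outcrossing.

Get an independent allele, preferably a CRISPR deletion in your N2. Bleach it, N2 and all three lines, then plate the eggs on OP50 and on pure empty-vector HT115. Don't chunk, because even 1% OP50 can hide the delay. Time three replicates of over 50 animals to mid-L4, allowing at least five days.

Screen a line that matches the independent allele on HT115. If all three lag behind a comparable null, use the new allele. Then pick your scoring time, compare each clone with the same genotype on empty vector, and confirm hits in a second allele.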